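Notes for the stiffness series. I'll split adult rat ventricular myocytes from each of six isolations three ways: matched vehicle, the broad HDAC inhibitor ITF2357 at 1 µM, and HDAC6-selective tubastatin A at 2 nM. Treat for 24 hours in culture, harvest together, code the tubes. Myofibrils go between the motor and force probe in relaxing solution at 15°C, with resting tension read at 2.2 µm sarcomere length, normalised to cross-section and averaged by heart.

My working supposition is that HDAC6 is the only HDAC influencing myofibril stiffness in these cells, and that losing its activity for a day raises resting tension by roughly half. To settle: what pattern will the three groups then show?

Expect resting tension to rise with ITF2357, while tubastatin A stays at or very near vehicle. Taking vehicle as 1.0, that means up to roughly 1.5 for ITF2357 and about 1.0 for tubastatin, even if the supposition is entirely right.

The two drugs would match only if both shut down HDAC6 inside the cells, and at these doses they won't. ITF2357 inhibits HDAC6 along with other HDACs, and 1 µM should remove much or most of its activity. Tubastatin's IC50 against purified HDAC6 is roughly 15 nM, so 2 nM gives about 2/(2 + 15), or 12% inhibition, even with free access to the enzyme. Intact cells generally need hundreds of nanomolar to a few micromolar for a strong effect. The 24-hour exposure won't make up the difference, because inhibition is reversible and stops building once the drug has equilibrated.

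Even granting the full 12% and a proportional response, tension would rise only about 6%, which is unlikely to be visible through myofibril scatter with six hearts.

This pattern invites the wrong conclusion. A broad inhibitor that stiffens myofibrils beside a selective one that does nothing looks like evidence that some other HDAC is responsible, when HDAC6 has simply remained active in the tubastatin group. Pairing by isolation and coding the tubes cannot correct that.

Before starting, raise tubastatin to about 1 µM, ideally after a pilot at 0.1, 0.3, 1 and 3 µM. Blot for acetylated α-tubulin to confirm HDAC6 inhibition, and for acetylated histone H3 to check that class I HDACs are spared. Use the lowest dose that brings tubulin acetylation to its plateau with little histone change. With HDAC6 well inhibited in both drug groups, the supposition predicts that both will sit near 1.5 times vehicle.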